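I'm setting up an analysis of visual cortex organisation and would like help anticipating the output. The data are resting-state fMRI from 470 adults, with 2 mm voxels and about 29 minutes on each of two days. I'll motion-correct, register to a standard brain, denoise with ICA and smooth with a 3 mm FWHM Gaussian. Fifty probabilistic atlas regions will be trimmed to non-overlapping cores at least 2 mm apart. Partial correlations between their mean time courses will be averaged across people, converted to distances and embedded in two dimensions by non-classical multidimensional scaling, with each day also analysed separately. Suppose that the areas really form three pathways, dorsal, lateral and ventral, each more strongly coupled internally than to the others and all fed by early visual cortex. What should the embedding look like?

I'm wondering first whether the processing could draw three pathways by itself. Motion correction and registration both interpolate, adding a little blur, and imperfect alignment puts some of one area's signal under its neighbour's label. Smoothing adds more, and partial correlation won't remove signal shared by just two neighbours. Because the leakage is systematic, it would also repeat across days.

How large is it, though? A 3 mm FWHM kernel has a standard deviation of about 1.3 mm. With a 2 mm gap, the nearest voxel centres are about 4 mm apart, where the kernel's weight is under 1% of its peak. Noise in those edge voxels will correlate somewhat more, but averaging over each core dilutes that. Trimming also discards the borders where identity is least certain. I'd expect some inflation between small adjacent areas, but to dictate the groups it would have to outweigh real coupling and selectively bridge the wrong boundaries. That seems unlikely with these precautions.

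Next I consider what the other steps remove. ICA denoising can take a little neural signal along with the artefacts, but has no evident reason to split it three ways. Partialling removes much of the common early visual drive, which should sharpen the pathways, and nearly an hour of data is ample for fifty regions. Scaling then squeezes everything into a plane, distorting weak, long-range relationships, but three branches from one hub fit comfortably in two dimensions.

So I'd expect three recognisable arms or lobes, dorsal, lateral and ventral, extending from early visual cortex, with V1–V3 near their common base and higher areas farther out. If the fifty regions cover both hemispheres, left and right counterparts should tend to lie close together or in corresponding positions. The two days should agree closely after alignment, since rotation and reflection are arbitrary. I'd interpret the grouping and broad ordering more firmly than the exact spacing.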